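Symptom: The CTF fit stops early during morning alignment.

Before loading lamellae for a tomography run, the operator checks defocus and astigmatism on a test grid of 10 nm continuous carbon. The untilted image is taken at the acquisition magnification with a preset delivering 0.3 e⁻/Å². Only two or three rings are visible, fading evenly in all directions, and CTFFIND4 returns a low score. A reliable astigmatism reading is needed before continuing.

Most people would lengthen the exposure, and here that is correct. This remedy falls short on untilted lamellae at around 1–9 e⁻/Å², where dose boosts the score while the fit's reach follows specimen thickness. A 10 nm film has almost no defocus spread through its depth, so weak signal is the likely cause.

Move to fresh carbon, record about 20 e⁻/Å², correct for motion and refit. Confirm that more rings are fitted and that a repeat image gives the same astigmatism, then continue the alignment.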